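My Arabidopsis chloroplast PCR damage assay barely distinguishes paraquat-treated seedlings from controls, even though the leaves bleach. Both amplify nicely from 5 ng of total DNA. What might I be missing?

My first suspect is an amplicon that's too short. At one blocking lesion per 10 kb, about 98% of 200 bp targets remain intact, compared with 37% of 10 kb targets. Use an 8 to 12 kb plastid target with a long-range polymerase, normalized to a 100 to 200 bp plastid product to correct for copy number.

If you already use long PCR, you may be reading at the plateau, since 5 ng contains a great many plastid genomes. Try 0.1 to 1 ng and sample between 14 and 22 cycles, quantifying with PicoGreen. The quickest check is a half-input control, which should give roughly half the product.

Next, consider timing. Bleaching doesn't prove that blocking lesions remain, and surviving green tissue may supply most of your plastid DNA. Harvest after about 2, 6 and 24 hours in the light, freeze immediately, and extract gently, since shearing damages the controls too.

Finally, polymerases readily bypass 8-oxoguanine. Compare each DNA with and without Fpg, typically for 30 to 60 minutes at 37°C, to convert oxidized purines into breaks.

Include purified DNA exposed to UV-C as a positive control. If that also amplifies normally, fix the assay first. If it drops while the paraquat samples don't, even with Fpg, there may be little persistent damage.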